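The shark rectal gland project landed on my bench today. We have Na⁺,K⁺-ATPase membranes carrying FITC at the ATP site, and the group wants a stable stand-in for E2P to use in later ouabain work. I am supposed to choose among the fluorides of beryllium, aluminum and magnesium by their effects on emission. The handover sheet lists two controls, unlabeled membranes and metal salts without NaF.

What could fool me here? Aluminum fluoride could dim the fluorescein regardless of the pump's shape, and I would call that a conformation. One listed control lacks dye and the other lacks the complex, so both would pass. That quenching is known from the gastric pump, where it overwhelms real changes of under ten percent. I will leave the aluminum state to structural work.

I also need actual E2P as my yardstick. I will make it in potassium-free buffer with 5 mM MgCl₂ and 5 mM phosphate, keeping sodium low and matched across samples. Separate aliquots get 1 mM BeSO₄ plus 4 mM NaF, or 5 mM MgCl₂ plus 10 mM NaF. After seven half-times, I will correct for drift and dilution and take 100 × (plateau − baseline)/baseline. My candidate is whichever matches phosphate in direction and amplitude, though that cannot establish an open gate.

Shark enzyme needs its own interference test. Every full mixture goes onto free dye and denatured labeled membranes, with pH monitored. Aluminum returns only if a fully inhibitory dose leaves both unchanged.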